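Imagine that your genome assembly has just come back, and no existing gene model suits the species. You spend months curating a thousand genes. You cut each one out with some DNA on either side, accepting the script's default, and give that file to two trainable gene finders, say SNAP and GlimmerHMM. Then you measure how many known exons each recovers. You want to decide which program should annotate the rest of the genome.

That default may have picked your winner. The extra DNA is where a finder learns what lies between genes, and programs respond to it differently. Going from 250 bases to 1,000 can take something like ten points off SNAP's exon scores, which is comparable to throwing away most of your curated genes. GlimmerHMM may barely notice, or even benefit. We don't know exactly why, or how widely this holds, so you measure it.

Put one chromosome aside for the very end, and hold back other genes for tuning. Write out your training genes with 250, 500 and 1,000 bases per side, keeping the same genes and correcting their coordinates. Train both programs three times, and predict across the tuning chromosomes.

Now look only inside the known genes, from start codon to stop. What fraction of true exons did you get exactly right? What fraction of your calls were exactly right? Let each program keep its own best length, and check that choice by resampling the training genes. Only then compare them, once, on the chromosome you saved.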